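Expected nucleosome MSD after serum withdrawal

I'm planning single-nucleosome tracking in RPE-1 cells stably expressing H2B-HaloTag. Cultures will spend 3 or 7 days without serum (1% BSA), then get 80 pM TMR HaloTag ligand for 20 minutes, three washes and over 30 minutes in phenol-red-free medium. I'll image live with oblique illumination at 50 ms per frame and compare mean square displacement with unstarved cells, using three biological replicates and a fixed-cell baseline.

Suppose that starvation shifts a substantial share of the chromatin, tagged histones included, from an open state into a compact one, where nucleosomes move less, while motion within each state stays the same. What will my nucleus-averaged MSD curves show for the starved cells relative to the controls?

I can treat the nucleus-averaged MSD as a weighted mean of the open and compact curves, so what matters is whether the tracked histones represent both states fairly.

I first wonder whether dye added after starvation would favour open chromatin. To hide the shift, that preference would have to cancel most of the increase in the compact share. The ligand is only a nanometre or two across, and compact chromatin admits whole proteins, so twenty minutes is ample for it to reach both states. A modest preference would only soften the difference.

Then there is the BSA, which could bind some TMR ligand if present during labelling. That would reduce the number of spots without selecting a chromatin state. Serum also contains albumin, and sparse labelling is what I want anyway. The washes remove free dye, while unincorporated H2B generally moves too quickly to form trackable spots at 50 ms.

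The final medium deserves a thought too. Omitting phenol red is harmless, but adding serum would restimulate the starved cells within minutes. Full reversal of days of quiescence in about half an hour is unlikely, and I would avoid the issue by keeping their labelling, wash and imaging media serum-free, with temperature and osmolarity matched to the controls.

I therefore expect the starved curves to lie below the unstarved ones, still subdiffusive and above the fixed-cell baseline. At each lag, the drop should equal the fraction of nucleosomes that switched multiplied by the MSD difference between the states. As a rough illustration, if 30% switch and compact nucleosomes have half the open-state MSD, the curve falls by 15% of the open-state value. The 7-day curve will lie below the 3-day curve only if compaction continues over that interval.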